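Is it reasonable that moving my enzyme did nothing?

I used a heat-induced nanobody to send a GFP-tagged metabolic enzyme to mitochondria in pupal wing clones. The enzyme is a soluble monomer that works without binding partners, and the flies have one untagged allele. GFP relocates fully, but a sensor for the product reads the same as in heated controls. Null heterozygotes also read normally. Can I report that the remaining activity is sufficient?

Yes, that ordinary reading is sound. An untagged copy can fail to protect when the trapped protein is a scaffold in multivalent complexes. Sudden extraction can then release partners briefly, even in surrounding cells, which calls for immediate sampling and distant references.

Your enzyme works alone, so there is no assembly through which trapped molecules could disable the others. Compare sensor readings with your heated controls, using one mean per animal, and report the difference with its confidence interval. Avoid claiming that you inactivated the tagged enzyme, since it may still work on mitochondria.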